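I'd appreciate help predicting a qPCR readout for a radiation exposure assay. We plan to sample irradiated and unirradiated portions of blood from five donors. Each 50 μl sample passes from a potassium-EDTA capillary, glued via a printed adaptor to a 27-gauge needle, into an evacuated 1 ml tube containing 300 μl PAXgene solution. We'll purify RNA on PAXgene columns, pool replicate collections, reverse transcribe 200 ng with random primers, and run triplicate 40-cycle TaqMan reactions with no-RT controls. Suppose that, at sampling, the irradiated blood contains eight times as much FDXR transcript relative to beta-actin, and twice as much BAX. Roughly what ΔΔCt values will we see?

With near-doubling in each cycle, ΔΔCt is minus the base-two logarithm of the normalised fold change. If the result were wrong despite tight triplicates and clean no-RT wells, the fault would probably lie before reverse transcription, since those controls cannot show whether the purified RNA still represents the blood at sampling.

Working backwards, one candidate is the collection device. Shear in the needle could rupture cells, and the glue or printed adaptor could shed inhibitors. However, transit takes seconds and ends in a reagent designed to lyse cells and protect RNA, so anything released is stabilised almost immediately. Contact with cured glue is brief, and the column washes should remove EDTA and traces of leachate. A general loss of yield also cancels on normalisation to beta-actin. Shifting ΔΔCt by even half a cycle would require a roughly 1.4-fold bias in the target-to-actin ratio in one treatment group alone, which is unlikely when both pass through the same device.

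The other candidate is incomplete stabilisation, which would let transcript levels drift after sampling. Here there are six volumes of reagent per volume of blood, against about 2.8 in a standard PAXgene tube, so there is ample reagent once the tube is mixed and given its usual incubation. Each collection may yield only roughly 100 to 300 ng of RNA, but pooling addresses that, and any shortfall would be visible at quantification.

Neither risk is likely to alter the result. Taking ΔCt as target minus beta-actin, and ΔΔCt as irradiated minus unirradiated within each donor, the expected values are about −3 for FDXR and −1 for BAX, with technical scatter of roughly a few tenths of a cycle. An efficiency of 90% would move them only to about −3.2 and −1.1.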